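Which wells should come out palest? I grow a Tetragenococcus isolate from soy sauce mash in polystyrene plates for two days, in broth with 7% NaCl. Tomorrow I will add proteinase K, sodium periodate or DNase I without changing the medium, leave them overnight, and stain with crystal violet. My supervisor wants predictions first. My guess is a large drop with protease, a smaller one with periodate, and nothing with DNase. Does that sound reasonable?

Best answer: Allow for darker wells with protease and periodate, and paler ones with DNase. Staining reflects both attached biomass and dye bound per unit of it. Cutting proteins or sugars may loosen cells without detaching them, letting in more dye. Extracellular DNA may still be the scaffold at two days, and DNase can work in salty spent broth. Evidence is thin and strains differ, so divide treated absorbance by that of a matching buffer control, each minus its cell-free blank, and test both directions. Check any rise against attached cell counts.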